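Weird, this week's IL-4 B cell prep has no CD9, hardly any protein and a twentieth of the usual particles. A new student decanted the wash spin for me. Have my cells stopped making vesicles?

Probably not. Most likely the pellet went out with the wash. Washed vesicle pellets are often invisible and barely attached, and losing CD9, protein and particles together fits that well. If the supernatant was kept, spin it again at 100,000 × g for 70 to 90 minutes. If you still have the tube, rinse the pellet position thoroughly with 50 µL of PBS, in case it was just missed during resuspension.

The less likely explanation is a poor culture, since B cells on IL-4 alone proliferate little and can die off. Compare harvest counts and viability with earlier weeks. If they were normal, blame the handling. If they were down, use fresh cells and a new IL-4 aliquot. A particle count on any saved conditioned medium, against a medium blank, would also help separate the two.

Next time, mark the outer side of the tube, unload as soon as the rotor stops, and pipette off the supernatant from the opposite side, leaving 50 to 100 µL. Keep every supernatant and a prewash aliquot until the counts are back. Do it alongside the student, as this is an easy pellet for anyone to lose.

If the wash keeps costing you material, replace it with a small size exclusion column. Either way, leave this prep out of your comparisons.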